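Does an unlabelled cell necessarily lie outside the labelled population? One mouse line used to trace neurons from hindbrain segments five and six fails to mark the far end of six. Its descendants belong to the intended territory, yet appear to have come from somewhere else.

A gap can also depend on timing. In the freshly injured mouse heart, most activated fibroblasts show no signal from their activation reporter, probably because fluorescence trails the change. In both cases, trustworthy positives distract from untrustworthy negatives.

**Worked case**

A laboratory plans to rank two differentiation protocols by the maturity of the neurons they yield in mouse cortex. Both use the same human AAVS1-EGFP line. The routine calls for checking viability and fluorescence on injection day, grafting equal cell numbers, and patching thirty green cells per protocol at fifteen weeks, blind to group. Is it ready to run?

Coverage is checked at one stage and relied upon at another, leaving room for a subgroup to drop out unseen. Dark human neurons would be taken for host cells, just as the hindbrain neurons and fibroblasts are assigned to the wrong group. If the better protocol yields more of them, its advantage could shrink. A later harvest helps in the heart, but cannot be counted on for a signal that fades.

The plan needs amending, because EGFP can be silenced during neuronal differentiation even at AAVS1, and may thereby hide mature, connected neurons. The size of this bias is unknown. For each protocol, identify neurons by STEM121 and MAP2 without viewing EGFP, then score the fraction natively bright enough to patch. Extend recording to dim and negative cells, with red dye fills and later confirmation of human origin. Rank the protocols only after weighting visible and invisible neurons by their abundance in each animal.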